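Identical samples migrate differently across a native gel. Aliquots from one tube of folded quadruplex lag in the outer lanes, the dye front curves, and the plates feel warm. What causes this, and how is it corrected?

Uneven Joule heating is causing the gel to "smile". The centre gets warmer than the edges, so its lanes run faster.

Roughly halve the voltage, aiming for about 5 V/cm, and run in a cold room or cooled tank with prechilled buffer. The plates should stay cool, since heat can also unfold the quadruplex. Check the buffer dilution and salt: 10 to 20 mM KCl, matched in gel and tank, is usually sufficient, and more increases heating.

If curvature persists in a cool gel, check for buffer leaks beside the spacers and recast to exclude uneven polymerisation. Use the central lanes, fill empty wells with matching loading buffer, and flank the samples with a standard to confirm that migration is even.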